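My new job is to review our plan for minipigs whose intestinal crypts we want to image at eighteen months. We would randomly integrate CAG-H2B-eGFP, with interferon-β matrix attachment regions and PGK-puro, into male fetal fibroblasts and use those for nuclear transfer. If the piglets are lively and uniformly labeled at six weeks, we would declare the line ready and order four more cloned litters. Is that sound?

Six weeks is too soon for me to approve anything. This construct can leave well-labeled pigs lame, trembling and ataxic at three to five months, badly enough to need euthanasia. Too much fusion protein might explain it, though so might the extra elements.

I need to drop CAG and those elements, and target IRES-H2B-eGFP to one ACTB allele's 3′ untranslated region. Such pigs breed and remain free of this disease for at least two years. I'll lose about half the brightness in culture and still see chromosomes. I'll recommend that design and postpone the extra litters until the founders are healthy adults.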